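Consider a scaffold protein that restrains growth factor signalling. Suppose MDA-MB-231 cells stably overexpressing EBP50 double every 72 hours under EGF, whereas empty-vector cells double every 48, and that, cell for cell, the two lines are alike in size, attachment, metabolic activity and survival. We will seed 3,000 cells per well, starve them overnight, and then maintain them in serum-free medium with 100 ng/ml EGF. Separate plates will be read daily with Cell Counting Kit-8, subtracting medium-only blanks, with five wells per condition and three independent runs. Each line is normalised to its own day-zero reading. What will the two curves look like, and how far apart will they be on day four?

Cell Counting Kit-8 measures the reduction of a tetrazolium dye, so its blank-corrected signal reflects the number of viable cells multiplied by the reducing activity of each. A signalling scaffold could in principle change that activity and mimic slower growth. To produce the gap expected here, however, activity per EBP50 cell would have to fall by about 37% relative to controls over four days. You have specified that the lines are metabolically alike, and any constant difference would cancel on normalising to day zero anyway, so this does not affect the prediction.

The other consideration is whether crowding or assay saturation could flatten the faster curve. Starting from 3,000 cells, the controls reach about 12,000 by day four, or somewhat more if they divide before the first reading. Assuming a standard 96-well plate, that is below confluence and within the usual working range of the kit. With the same moderate dye incubation each day, appreciable compression is unlikely. Using separate plates also avoids any cumulative effect of the reagent.

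You should see two exponential curves that start at 1 and steadily separate, with the EBP50 line rising more slowly. On days one to four, the empty-vector cells should read about 1.41, 2.00, 2.83 and 4.00, while the EBP50 cells should read about 1.26, 1.59, 2.00 and 2.52. On a logarithmic axis, both will be straight lines, with the EBP50 slope two-thirds that of the control. On day four, the gap will be about 1.5 normalised units, so the control signal will be about 1.6 times the EBP50 signal. Equivalently, the EBP50 wells will read about 37% lower, which under your assumptions reflects their slower proliferation.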